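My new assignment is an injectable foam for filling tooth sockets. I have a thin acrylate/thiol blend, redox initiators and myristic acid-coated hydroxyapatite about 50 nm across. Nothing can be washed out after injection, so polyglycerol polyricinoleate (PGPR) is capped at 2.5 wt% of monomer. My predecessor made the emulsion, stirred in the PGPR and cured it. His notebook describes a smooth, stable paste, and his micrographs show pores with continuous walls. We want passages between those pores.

A stable emulsion can still cure closed, and with little surfactant the outcome can depend on when it arrives. His PGPR probably met finished particle shells that it could barely enter. Putting it in at the beginning is no safe fix, because that can stop a stable emulsion from forming. I want it to arrive with most particles anchored and some interface still to be made.

I will disperse initiator and 8.5 wt% particles in the monomers, reserving enough thiol to dilute the PGPR one to one by mass. The aqueous phase will be 1% w/v calcium chloride, about 68% of the total volume, in three portions. After incorporating two, I will add the diluted PGPR, and only then the third. I will shake by hand throughout emulsification, because a centrifugal mixer may not bring this system together.

Support for this order is qualitative, and other groups' findings are inconsistent. I will therefore image my cured foam beside his, looking for windows, and test cells on unextracted pieces.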